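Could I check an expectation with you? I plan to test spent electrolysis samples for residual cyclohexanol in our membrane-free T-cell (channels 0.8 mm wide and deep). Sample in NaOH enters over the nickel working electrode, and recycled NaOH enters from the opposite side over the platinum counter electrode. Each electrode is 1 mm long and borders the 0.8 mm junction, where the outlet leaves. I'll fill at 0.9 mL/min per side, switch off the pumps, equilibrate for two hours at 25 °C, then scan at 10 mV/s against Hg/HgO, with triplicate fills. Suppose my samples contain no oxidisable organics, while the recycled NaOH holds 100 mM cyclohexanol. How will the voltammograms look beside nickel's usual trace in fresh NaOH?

Let's draw the T and ask what each step does. While we pump, the streams meet and leave through the outlet, keeping the recycled NaOH off the nickel. Stopping the pumps removes that separation, so our equilibration also gives cyclohexanol two hours to cross.

With a diffusion coefficient of roughly 8 × 10⁻⁶ cm²/s, the square root of 2Dt is about 3.4 mm. Our nickel lies only 0.4 to 1.4 mm from the middle of the junction. Treating the arms as long channels, we get roughly 35 to 45 mM over the electrode, when a few millimolar could be noticeable. Every fill will repeat this.

Could either surface remove it first? Platinum can catalyse some oxidation using dissolved oxygen, but we have only about 0.2 mM oxygen against 100 mM alcohol. Resting nickel hydroxide consumes essentially none, and cyclohexanol is stable in the base.

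So our clean samples will look strongly positive. Beside the usual Ni(OH)₂/NiOOH peak pair, we should see extra anodic current beginning as NiOOH forms, and a smaller reduction peak on the return because cyclohexanol has consumed some of that oxidant. We should put fresh NaOH on the counter side, or equilibrate and scan with both streams flowing. Even with fresh NaOH, the long wait would dilute a real sample, so any stopped-flow scan should use solutions already at 25 °C and start immediately. A fresh NaOH sample run against the recycled stream will show whether we have avoided crossover.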